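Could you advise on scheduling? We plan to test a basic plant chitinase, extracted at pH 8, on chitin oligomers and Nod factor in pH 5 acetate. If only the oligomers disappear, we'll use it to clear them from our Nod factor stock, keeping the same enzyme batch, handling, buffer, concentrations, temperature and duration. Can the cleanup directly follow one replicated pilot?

Yes, it can. Comparing two substrates under one procedure does invite caution, since the procedure may handicap one of them. Some gut bacteria likewise seem poor at bursting red cells in dilute culture, yet match strong strains in denser culture. A chitinase that spares Nod factors under your protocol can cleave them when prepared differently and assayed fresh at pH 7.

That misleads only when the result is carried beyond the conditions tested. Your pilot reproduces the cleanup exactly, so it measures what you need. Keep pH 5, confirm that oligomers vanish and Nod factor survives, and then treat the stock.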